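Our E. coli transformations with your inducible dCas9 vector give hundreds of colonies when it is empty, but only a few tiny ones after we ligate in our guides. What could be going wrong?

The first thing to establish is whether your empty vector was uncut plasmid. If so, hundreds of colonies suggests poorly competent cells, and a ligation, which transforms far less efficiently, would give almost nothing. However, the tiny colonies make guide-dependent toxicity my leading suspect: leaky dCas9 can repress a target without inducer, which matters if that gene is essential or lies upstream of an essential gene in an operon.

To tell these apart, clone a non-targeting guide alongside two of yours, using the same cut vector and cells. Include cut vector ligated without insert, and a known amount of uncut plasmid. If the non-targeting guide gives healthy colonies and yours do not, it is toxicity. If all the ligations fail while uncut plasmid transforms well, it is the cloning. Aim for cells giving at least ten million colonies per microgram.

For toxicity, keep inducer out of the recovery medium and plates. Add 0.2 to 0.5% glucose if the promoter is arabinose- or lac-controlled, and use a lacIq host for the latter. For a tet promoter, make sure TetR is present and avoid tetracycline. Growing at 30°C for longer can also help. Some guides are toxic regardless of their intended target, so try two or three per gene.

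For cloning failure, check the overhangs and their orientation, and phosphorylate the oligos if the vector was dephosphorylated. Anneal by heating to 95°C and cooling slowly, then dilute to about a three- to tenfold molar excess over 50 ng of vector.

Restreak a few tiny colonies on fresh selective plates and sequence them. Correct clones that stay small support toxicity, while failure to regrow suggests background. Be wary of occasional large colonies, which may have inactivated dCas9. If toxicity persists, clone the guides on a separate plasmid in a host lacking dCas9, or weaken them with mismatches.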